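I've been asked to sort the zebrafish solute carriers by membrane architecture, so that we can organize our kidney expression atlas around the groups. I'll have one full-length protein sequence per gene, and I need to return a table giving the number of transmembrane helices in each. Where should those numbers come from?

My instinct is to install the benchmark winner, but an overall score can hide poor accuracy within a family. With human G protein-coupled receptors, OCTOPUS and MEMSAT-SVM get only around half the counts right in one setup at least, despite scoring well generally. I don't know whether fish transporters suffer likewise. If they do, my groups would partly reflect software errors. I can't simply borrow another lab's favorite either, since labs disagree even about which tool beats which.

So I'll begin with Swiss-Prot entries and send the remainder to CCTOP, which constrains a consensus of predictors with experimental evidence, including evidence from close homologs.

A single local tool would be handier for reruns. To justify one, I need about 50 full-length carriers with well-supported counts, covering the big families, and three or four predictors run through my actual scripts. About 90% agreement with no weak family would do, and I'd still inspect odd counts. Below that, I'll examine settings, trimming and parsing on a few misses, and drop the tool if errors remain.

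The first table will come from Swiss-Prot and CCTOP.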